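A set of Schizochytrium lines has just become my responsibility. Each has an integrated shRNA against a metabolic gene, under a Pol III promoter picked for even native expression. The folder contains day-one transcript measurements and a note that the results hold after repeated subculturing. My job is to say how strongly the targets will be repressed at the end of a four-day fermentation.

I should expect less repression at the end than on day one. In this organism, shRNA knockdown fades within a culture even when the promoter's native transcript stays level. The subculturing note compares cultures of equal age, so it cannot answer my question. Nor can I rely on slow growth or durable silencing complexes to hold the effect.

First I will check the strain records for an RNA-dependent RNA polymerase (RdRP). The host lacks this amplifier of silencing, which is a plausible but unproven reason for the decline. Unless someone introduced one, I will plan for fading.

Next I will try to get RNA at 24, 60 and 96 h from three independent transformants per construct, alongside the parent. With R as normalised target abundance, knockdown is K(t) = 1 − R_shRNA(t)/R_parent(t).

Until then, the important thing is to lower my central estimate, because wide error bars around the early value would still be centred too high. Added RdRP wins back around 20% at 96 h, and I can provisionally treat that as the amount lost. For moderate or strong lines, I will use K(96) ≈ K(24) − 0.20. Reading the gain as relative gives K(24)/1.2, which also keeps weak lines above zero. A line starting at 80% would be listed at about 60–67%.

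I will mark these values as estimates, since the direction is firmer than the size and some constructs lose little. I will also try losses of 5–35 points, a subjective range, and let enzyme capacity recover in any flux model. A decision that flips within that range needs a late measurement.

If the project requires lasting repression, I will compare each chosen construct with and without RdRP throughout the run. To tune depth, I will cross several promoter strengths with several target positions and rank them during production. RdRP lines will need their own time course.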